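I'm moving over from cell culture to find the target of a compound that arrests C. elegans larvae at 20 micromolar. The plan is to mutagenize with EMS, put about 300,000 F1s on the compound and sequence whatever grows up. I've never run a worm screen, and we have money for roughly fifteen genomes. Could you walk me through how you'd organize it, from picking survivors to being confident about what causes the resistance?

I'd run your F1 screen and add an F2 screen from the same mutagenesis. F1s are heterozygous, so they mainly reveal rare dominant changes, which can include altered binding sites. F2s reveal the much commoner recessive losses, affecting uptake, activation or a nonessential target.

- Pilot the selection first. Find the lowest dose that arrests all of several thousand wild-type larvae at screening density, and freeze the parent strain. Live bacteria can metabolize compounds, so try killed food if results vary.
- Treat late L4s with 50 mM EMS for four hours at 20 degrees, using a fume hood and inactivating the waste. Split them into about twenty pools, so that you can recognize independent mutants.
- Bleach the adults for eggs and plate synchronized F1 larvae on compound. Grow about 10,000 other F1s without drug, still in pools, and screen roughly 100,000 of their offspring.
- Pick survivors onto individual plates at three to four days, before another generation appears. Retest their progeny, expect some false positives, and freeze real hits immediately, saving DNA too. Keep one per pool unless phenotypes differ.
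- Cross each to fluorescently marked males and test the marked offspring, because F1 survival alone doesn't prove dominance. Isolate true-breeding lines, but keep any that always segregate, since target mutations can be homozygous lethal.
- Sequence the parent and about eleven independent lines at 30x, keeping heterozygous calls and reserving three genomes. Favor strong resistance without cross-resistance to unrelated drugs. For each, pool 20 to 50 resistant F2 families from one backcross, ideally true-breeding, so the same reads map the mutation.

Each line will carry hundreds of variants, so look for linked genes hit independently several times. Clustered missense changes suggest a binding site, while scattered stops suggest loss of function.

You can be confident of causation when a CRISPR recreation confers resistance and reverting the mutation removes it. If an allele from an F1 survivor protects only homozygotes, consider spending a reserved genome on its earliest stock. The founder may simply have been lucky, or may have needed a second heterozygous mutation that was lost once the first became homozygous. Calling a protein the target also takes binding or activity data, where your cell culture experience will help. Allow three to four months.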